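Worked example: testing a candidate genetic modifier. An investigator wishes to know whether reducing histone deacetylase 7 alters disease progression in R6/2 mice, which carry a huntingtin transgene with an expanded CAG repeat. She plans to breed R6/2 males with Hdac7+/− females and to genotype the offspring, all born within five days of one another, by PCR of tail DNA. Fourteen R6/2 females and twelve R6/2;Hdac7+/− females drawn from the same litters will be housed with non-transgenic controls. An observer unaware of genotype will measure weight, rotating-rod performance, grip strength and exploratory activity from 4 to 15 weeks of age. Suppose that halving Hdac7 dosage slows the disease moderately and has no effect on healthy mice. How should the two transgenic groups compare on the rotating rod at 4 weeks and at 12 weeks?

The main thing I would consider is CAG repeat length, which is unstable through the male line and influences R6/2 severity. To mimic or hide a moderate benefit, though, it would have to differ appreciably and consistently between your groups. The repeat comes from the father and the Hdac7 allele from the mother, so they are inherited independently, and drawing both groups from the same litters spreads any differences between sires across both. With fourteen and twelve mice, the mean lengths will probably differ by only a few repeats, too little to matter. You can confirm this by sizing the repeat in the tail DNA you already have.

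You might also wonder whether the rod can show a difference at those ages. At 4 weeks, R6/2 mice have little motor impairment, so there is little to rescue, and you have stipulated that halving Hdac7 does nothing to healthy mice. By 12 weeks they are clearly impaired, but generally still stay on long enough for a moderate improvement to register, so a floor effect is unlikely to erase it.

You should therefore expect the two transgenic groups to perform about equally at 4 weeks, at or near the non-transgenic level. By 12 weeks both should have declined, but the R6/2;Hdac7+/− females should stay on the rod longer than their R6/2 littermates, while still falling sooner than the non-transgenic controls. Slower disease will appear as curves that start together and separate with age.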